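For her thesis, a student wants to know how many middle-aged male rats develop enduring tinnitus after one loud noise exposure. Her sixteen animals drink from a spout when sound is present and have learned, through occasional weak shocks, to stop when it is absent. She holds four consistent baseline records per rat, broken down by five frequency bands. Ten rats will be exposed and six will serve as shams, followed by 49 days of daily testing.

Question 1: Should she turn off the shock after exposure, so that rats are not punished for responding to tinnitus?

Answer: No. Stopping is maintained by its consequences. Without shock, even shams lick beyond their baseline limit, which would inflate her incidence estimate. With limited shock, controls can stay suppressed for weeks while tinnitus-like licking still shows.

Question 2: What exactly should the rats receive?

Answer: Both groups continue their final training schedule unaltered. Shocks last one second at the lowest current that breaks contact, generally 0.25–0.75 mA. They follow no more than half of silent licks and never fall within the first two seconds. The ceilings are two per preceding band and ten per session.

Question 3: Which rats should she count, and how certain can she be?

Answer: She counts those whose licks per silent trial consistently top their baseline upper limit in at least one band across weeks five to seven. She checks for steady shams, unchanged licking to sound, and comparable hearing in positives and negatives. Even then, tinnitus is inferred from behavior, and some apparently recovered rats may have relearned.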